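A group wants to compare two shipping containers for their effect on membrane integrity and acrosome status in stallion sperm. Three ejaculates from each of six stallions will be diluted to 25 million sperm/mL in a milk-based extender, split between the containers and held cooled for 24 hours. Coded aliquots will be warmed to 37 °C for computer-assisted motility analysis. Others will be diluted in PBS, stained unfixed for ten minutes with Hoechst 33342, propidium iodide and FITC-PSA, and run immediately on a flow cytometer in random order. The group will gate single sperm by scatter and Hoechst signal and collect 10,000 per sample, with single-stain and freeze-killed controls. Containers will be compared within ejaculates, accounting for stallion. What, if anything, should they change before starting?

Each ejaculate is split between the containers, so differences in stallion, collection day and seminal plasma fall on both sides of the comparison. At 25 million per mL in milk extender for 24 hours, the sperm face ordinary shipping conditions. Any difference in cooling rate belongs to the container effect they want to measure.

During storage the cells will settle, but routine mixing before sampling returns them to suspension. Dead sperm keep their nuclei and should remain countable. The aliquots warmed for motility are separate, so warming damage cannot carry into the cytometry.

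Dilution in PBS brings along some milk particles and glycoproteins. The particles could pass for unstained, apparently healthy sperm on scatter alone, but they lack DNA and the Hoechst gate excludes them. Glycoproteins might bind some lectin, though they are diluted and equal in both arms. Ten minutes in PBS is also a brief, shared exposure.

Then I consider where the PSA can go. In permeabilized sperm it would label intact acrosomes, but these cells are unfixed, so it should reach the contents only when the acrosome is disrupted or reacted. That is the readout they need. Leaving the cells unfixed also preserves the meaning of propidium iodide exclusion, and running immediately limits further deterioration.

At the cytometer, damaged cells could escape the count by clumping, or because propidium iodide dims their Hoechst signal. Brief staining of a dilute suspension gives little opportunity for clumping, and dimmed nuclei should still sit well above debris. The freeze-killed control will show where dead sperm fall, while the single stains handle spillover.

The resulting percentages have a counting error of about half a point at most. Biological variation will matter more, and the analysis properly treats the data as eighteen pairs from six stallions. Coding and random order cover handling bias and drift.

I would start as planned, without changing anything. When setting the gates, I would simply confirm that the existing freeze-killed control stays within the sperm gate. I am quite confident the comparison will be fair, though six stallions may not resolve a very small difference.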